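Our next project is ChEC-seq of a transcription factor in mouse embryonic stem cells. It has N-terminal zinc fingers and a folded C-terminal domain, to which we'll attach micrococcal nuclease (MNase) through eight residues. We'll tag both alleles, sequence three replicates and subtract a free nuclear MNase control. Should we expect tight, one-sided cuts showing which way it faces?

MNase's general preference for accessible DNA comes to mind first, but your control addresses that background. I'm more concerned that occupancy is visible only through a subsequent action. Assays built that way understate activity whenever the action is blocked. Cohesive bacteria can look unsticky in a standing tube, simply because they don't gather into clumps that sink.

Your factor could likewise sit on DNA while its terminal domain keeps MNase away, and you'd wrongly infer little binding. In yeast, eight residues needn't tighten or orient cuts and can eliminate them, probably through insufficient reach. I'd suspect the same risk in mouse cells.

Make a roughly 33-residue linker containing 3×FLAG your default, and compare the short one against it at known sites. For one-sided cutting, try the N-terminus, beside the fingers. Base sites and orientation on about 30 seconds of digestion, and check late, poor-motif peaks with an independent assay.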